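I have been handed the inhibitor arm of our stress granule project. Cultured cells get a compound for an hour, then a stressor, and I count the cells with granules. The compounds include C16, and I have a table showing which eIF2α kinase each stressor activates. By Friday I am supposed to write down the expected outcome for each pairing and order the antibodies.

My table cannot supply those predictions. Arsenite signals mainly through HRI, yet an hour's pretreatment with 5 μM C16, a PKR inhibitor, can prevent most granules without reducing eIF2α phosphorylation. C16 shares with actinomycin D the ability to shift HuR and TIA-1 out of the nucleus.

So I need antibodies against HuR and phospho-eIF2α. For every compound, with and without stress, I will calculate mean nuclear over mean cytoplasmic HuR per cell and flag values below vehicle. The link is correlative and comes from one cell line, so I must check ours.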